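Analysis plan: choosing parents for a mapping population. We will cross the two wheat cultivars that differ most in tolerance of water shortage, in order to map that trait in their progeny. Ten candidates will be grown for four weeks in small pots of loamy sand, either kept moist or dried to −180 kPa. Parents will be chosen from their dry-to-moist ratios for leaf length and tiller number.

Ratios alone could select parents for the wrong trait. Such drying can roughly triple this soil's penetration resistance, and comparable resistance stunts well-watered, well-fed wheat. We will therefore probe the root zone of spare planted pots, moist and dried, with a 2 mm, 30° cone penetrometer, and tabulate resistance beside matric potential. Nutrient supply and drying rates will be matched. A clear rise will establish hardening, but not its share of the stunting. Unless resistance stays low and similar, or we separate the stresses experimentally, we will define the mapped trait as sensitivity to soil drying.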